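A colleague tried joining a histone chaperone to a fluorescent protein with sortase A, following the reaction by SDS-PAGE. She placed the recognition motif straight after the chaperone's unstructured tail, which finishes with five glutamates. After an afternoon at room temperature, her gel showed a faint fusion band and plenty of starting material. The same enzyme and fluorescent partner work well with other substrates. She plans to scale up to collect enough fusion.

The five glutamates touching the motif are the likely trouble. Acidic clusters there can slow sortase even in an unstructured tail, and scaling up preserves that junction. She should insert one glycine before the motif and allow several hours at room temperature. If speed outweighs native sequence, a ten-residue glycine-serine spacer can cut that to roughly half an hour with abundant peptide, although her protein partner may be slower. The evidence covers few proteins, so she should confirm the improvement on gels, sampling half-hourly for four hours at her intended concentrations.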